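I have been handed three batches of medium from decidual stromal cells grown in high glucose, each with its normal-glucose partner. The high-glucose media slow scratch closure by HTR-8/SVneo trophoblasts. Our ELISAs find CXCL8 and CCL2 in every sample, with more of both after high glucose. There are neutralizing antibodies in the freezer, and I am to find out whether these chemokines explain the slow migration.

Most people would saturate with antibody, but trophoblasts appear to need some CXCL8 and CCL2, so removing everything could conceal a rescue. I want only the excess gone. I'll run scratches with zero antibody and twofold steps from 0.125 to 2 µg/mL, singly and combined, in both media, alongside IgG-matched isotypes. I'll take the lowest dose that brings closure near the normal-glucose isotype level without slowing the control, then confirm it and neighboring doses across batches. Evidence for this baseline requirement is thin, so I'll also check the response to graded recombinant chemokines.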